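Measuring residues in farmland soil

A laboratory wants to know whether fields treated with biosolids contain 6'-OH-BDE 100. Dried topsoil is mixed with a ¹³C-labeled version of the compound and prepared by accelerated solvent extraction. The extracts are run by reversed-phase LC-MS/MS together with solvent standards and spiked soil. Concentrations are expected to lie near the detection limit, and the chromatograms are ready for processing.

Sum the parent peak and its slightly earlier product in each channel before forming the native/labeled ratio, in standards as well as samples. Both forms convert into an unidentified OH-pentaBDE, more so with this extraction, and measuring only the parent can miss low residues.

Verify the pair in spiked soil, then find it from the label in every injection. Count only native peaks that coelute with labeled ones and show the confirmation transition, flagging product-only findings. Report spike recoveries, since equal response is unconfirmed and soil may behave differently from sediment.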